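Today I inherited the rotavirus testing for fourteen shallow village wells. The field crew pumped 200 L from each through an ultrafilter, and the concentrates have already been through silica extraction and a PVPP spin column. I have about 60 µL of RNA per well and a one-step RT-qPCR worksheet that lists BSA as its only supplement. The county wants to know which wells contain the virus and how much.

I can't assume two columns removed all the humics from that much water. Relying on BSA could buy me almost nothing and leave contaminated wells looking negative. I'll supplement the master mix with T4 gene 32 protein, 25 ng/µL final, keeping non-acetylated BSA at 400 ng/µL. It seems to help reverse transcription, sometimes by upwards of five cycles. Since reports conflict, I'll try rotavirus RNA spikes in extract and clean water, with and without it. Every well then gets its own spike, and I won't call one negative while that runs more than two cycles late.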